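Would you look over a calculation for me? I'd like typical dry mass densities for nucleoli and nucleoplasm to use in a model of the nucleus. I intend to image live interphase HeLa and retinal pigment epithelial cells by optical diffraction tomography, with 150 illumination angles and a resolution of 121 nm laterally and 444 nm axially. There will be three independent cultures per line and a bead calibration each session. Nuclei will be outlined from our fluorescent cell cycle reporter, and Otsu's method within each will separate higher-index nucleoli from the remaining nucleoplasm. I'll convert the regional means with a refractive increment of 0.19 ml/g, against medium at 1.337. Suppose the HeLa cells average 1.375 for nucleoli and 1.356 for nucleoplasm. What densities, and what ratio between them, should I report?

Let's start with the excess index over the medium. For nucleoli we have 1.375 − 1.337 = 0.038, and for nucleoplasm we have 1.356 − 1.337 = 0.019. Dividing by 0.19 ml/g gives 0.20 and 0.10 g/ml.

Now we ask what might fail to cancel in the ratio. A shared refractive increment cancels exactly, but nucleoli are richer in RNA, so their increment could differ. Proteins and nucleic acids both lie at roughly 0.17 to 0.20 ml/g, however, and both compartments are largely protein by dry mass. We would expect a difference of a few percent, far short of the twofold contrast.

Next we look at the baseline, because an offset does not cancel. The medium lies about 0.004 above water owing to its salts and other solutes. Referencing to water would add roughly 20 mg/ml to each density and bring the ratio to about 1.8. But the cell's own fluid also contains salts and small metabolites, so the medium is a sensible reference for macromolecular mass. We just need to state it.

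Finally, nucleoli differ from calibration beads in size and contrast, and blur and missing illumination angles affect them differently from the surrounding nucleoplasm. They are typically a few micrometres across, though, against resolutions of 121 and 444 nm, so their interiors are well resolved. With such a clear index difference, Otsu's method should mainly misassign boundary voxels. We might slightly understate the contrast, but not enough to undermine typical values for a model.

We can therefore report about 200 mg/ml for HeLa nucleoli and 100 mg/ml for HeLa nucleoplasm, a ratio of about 2.0, stating the medium index of 1.337 and the increment of 0.19 ml/g. The retinal pigment epithelial values should be calculated in the same way from their own means.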